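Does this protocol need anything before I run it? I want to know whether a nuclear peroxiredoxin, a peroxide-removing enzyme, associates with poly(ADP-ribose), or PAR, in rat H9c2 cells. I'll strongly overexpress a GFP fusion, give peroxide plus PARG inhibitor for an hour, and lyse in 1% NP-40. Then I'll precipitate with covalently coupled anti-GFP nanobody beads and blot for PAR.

Best answer: Antibody chains cluttering the blot would be most people's objection, but coupled nanobodies avoid that.

I'd look at whether your bait can interfere with the treatment that creates its ligand. When it can, the cells with the most bait may have the least ligand, and the precipitate comes up empty for reasons unrelated to affinity. Extra peroxiredoxin might dispose of enough peroxide to blunt PAR synthesis, and you'd abandon a real association.

That is only a possibility for your enzyme, but it is established for human CHD6, whose overexpression strongly cuts peroxide-induced PAR even with PARG inhibited. So add a preliminary experiment. Give fusion and GFP-only cells 5 µM PARG inhibitor, with and without 1 mM peroxide for an hour, and compare total PAR.

Go ahead if both respond similarly. If the fusion cells barely respond, prepare extract without peroxide, including PARP and PARG inhibitors, and rotate 2 mg with 5 µL of biotin-PAR streptavidin beads for two hours at 4°C. Wash and probe for GFP. You'll need biotin-only beads, GFP alone and a proven binder such as GFP-CHD4 to interpret it.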